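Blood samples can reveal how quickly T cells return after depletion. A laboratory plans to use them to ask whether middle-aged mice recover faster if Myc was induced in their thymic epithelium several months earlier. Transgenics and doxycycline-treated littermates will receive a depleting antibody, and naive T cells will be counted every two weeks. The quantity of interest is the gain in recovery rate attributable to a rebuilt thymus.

Suppose regrowth adds g to the recovery rate. Roughly one-third of induced animals regrow, so the average gain is (1/3)g + (2/3)0 = g/3. Selecting reporter-positive mice leaves this unchanged, because nonresponders are equally positive.

Estimating g thus requires sorting by size. Fit thymic cell counts to ultrasound volumes in spare mice, fix an enlargement threshold, and classify everyone before depletion. Estimate rates separately for enlarged, unenlarged and control animals. Retaining n responders means inducing at least 3n. Confirm the fraction locally, since it is uncertain and specific to this model.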